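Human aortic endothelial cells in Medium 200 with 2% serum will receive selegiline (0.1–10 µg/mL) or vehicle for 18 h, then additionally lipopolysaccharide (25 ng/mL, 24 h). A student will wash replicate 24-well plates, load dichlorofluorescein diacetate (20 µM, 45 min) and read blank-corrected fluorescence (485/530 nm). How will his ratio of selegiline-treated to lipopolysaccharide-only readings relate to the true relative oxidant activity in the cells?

We can follow the signal from the bottle to the reader. The diacetate enters cells, esterases uncover the reduced probe, and oxidation makes it fluorescent. Each well's reading therefore depends on how many cells remain, how much probe they process and how quickly they oxidise it.

Could selegiline remove cells before we load them? The doses are roughly 0.5–50 µM, present for 42 hours, and detached cells would leave with the wash. To mimic a 30% reduction in oxidation, we would need to lose about 30% more cells than with lipopolysaccharide alone. Selegiline is generally well tolerated by cultured cells at low to moderate micromolar levels, with toxicity more typical of hundreds of micromolar and above. These cells also have their usual low-serum medium and a modest lipopolysaccharide dose. Substantial loss is unlikely, and would be visible in the monolayer at the top dose.

Next, could the drug intercept the signal? Washing removes most free selegiline, along with serum esterases that would cleave the probe outside the cells. The drug neither absorbs nor fluoresces appreciably at these wavelengths. Its monoamine oxidase inhibition is irreversible and survives washing, but any resulting fall in peroxide is part of the biology we want to measure.

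Finally, some probe leaks out or oxidises spontaneously. With matched timing and light exposure, proportional losses cancel in our ratio, and a probe-containing blank removes most spontaneous signal. Any remaining shared background would pull the ratio somewhat towards one.

His ratio should therefore track the true relative oxidant activity reasonably well. A value of 0.6 means roughly 40% less probe-oxidising activity during the assay than with lipopolysaccharide alone. That describes overall activity, including the basal component, and does not identify a particular oxidant.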